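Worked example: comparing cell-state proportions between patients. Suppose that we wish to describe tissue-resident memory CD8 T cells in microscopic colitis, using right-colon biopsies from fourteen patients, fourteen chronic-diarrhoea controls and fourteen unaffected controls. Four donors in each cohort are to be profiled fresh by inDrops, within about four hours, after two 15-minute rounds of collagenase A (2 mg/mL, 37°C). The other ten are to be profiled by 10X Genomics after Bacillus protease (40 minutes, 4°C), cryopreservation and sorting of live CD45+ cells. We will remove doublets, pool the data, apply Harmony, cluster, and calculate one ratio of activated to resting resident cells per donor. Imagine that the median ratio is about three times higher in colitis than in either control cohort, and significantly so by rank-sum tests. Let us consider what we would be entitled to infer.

The main thing to weigh is whether processing could create the activated cells. Thirty minutes at 37°C is enough to induce FOS, JUN and CD69 transcripts, which rise within roughly 15 to 30 minutes, whereas digestion at 4°C largely suppresses this. Freezing and sorting may also favour one state, and Harmony cannot restore lost cells.

However, every cohort has the same split of four warm and ten cold preparations. Even a twofold workflow bias would affect all three alike, mainly adding scatter. To manufacture a threefold difference, processing would have to act much more strongly on colitis cells. Four warm samples would struggle to shift a median of fourteen that far, and a disease-specific recovery bias of that size in the cold workflow is unlikely.

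Resting cells could also run short in small samples, making individual ratios unstable, but ranks and medians limit the influence of a few extremes.

We could reasonably infer that microscopic colitis is associated with a shift towards activated resident CD8 T cells in the right colon, beyond that accompanying diarrhoea alone. Showing the ratios by workflow would illustrate its consistency. The threefold figure describes recovered cells and does not establish absolute expansion or causation.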